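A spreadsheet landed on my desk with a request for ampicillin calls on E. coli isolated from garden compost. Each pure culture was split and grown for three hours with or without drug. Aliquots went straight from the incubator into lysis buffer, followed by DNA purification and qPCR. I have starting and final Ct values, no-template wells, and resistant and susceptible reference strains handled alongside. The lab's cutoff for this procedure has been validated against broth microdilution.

Could a weak ampicillin signal be hiding a resistant isolate? That can happen when exposed cells are treated with PMAxx and Gram-negative enhancer, because dye can get into survivors and block their DNA from amplifying. These aliquots went directly into lysis buffer, though. With no dye step, that failure has no way to occur. The Ct values reflect how much DNA accumulated, so the ordinary growth comparison applies.

I'll first confirm that the no-template wells are clean and that every drug-free culture grew, which shows as a fall from its starting Ct. Next I'll subtract the final Ct without drug from the final Ct with drug. A small difference means the isolate kept multiplying and reads as resistant. A large one means ampicillin held it back and reads as susceptible.

Provided both reference strains land on their proper sides of the established cutoff, I'll apply it to the compost isolates and send the calls. Poor growers and borderline values get the usual repeat. Nothing here needs redesigning.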